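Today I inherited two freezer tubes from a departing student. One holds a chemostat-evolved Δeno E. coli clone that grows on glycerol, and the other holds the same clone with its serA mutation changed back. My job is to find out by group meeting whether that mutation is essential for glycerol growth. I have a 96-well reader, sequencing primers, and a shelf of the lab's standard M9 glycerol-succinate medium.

The easy route is an overnight in the medium on the shelf, but its glycerol would give an edge to any cell that loses SerA feedback inhibition again. Many substitutions can do that. I could wash perfectly and still load my plate with suppressors.

So the key decision is to feed upper metabolism with xylose instead. I will use 40 mM succinate and try 8 mM xylose, which is a guess. The swap has little support beyond one background and its mechanism is unproven, so I will run the old medium alongside as a check.

The freezer tubes contain glycerol too, so I will streak onto xylose-succinate plates and verify colonies. Eight revertant colonies get their own tubes, with the parent treated alike. After three carbon-free M9 washes (6,000 × g, three minutes), they go into 20 mM glycerol at OD600 0.01, with supplemented wells for viability.

I will watch individual curves for at least five days. Flat but viable revertants beside a growing parent would support necessity. Any that grow get full-length serA sequencing, then retesting and genome sequencing if serA is unchanged.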